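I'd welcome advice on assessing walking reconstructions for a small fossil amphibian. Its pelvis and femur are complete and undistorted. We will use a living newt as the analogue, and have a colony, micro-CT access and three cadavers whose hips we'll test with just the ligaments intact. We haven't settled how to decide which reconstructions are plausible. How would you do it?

Crushed bones are the usual fear with fossils, but yours are undistorted.

The weaker link is letting a few prepared specimens speak for everything an animal does. Their extremes reflect individual build and how far the tester dared go. Were your three hips made the criterion, you might discard a workable gait, while accepting poses that newts never walk with.

Cadaver range isn't an outer limit on life. In salamander walking, hip extension can run about 20° past it, with over 40° separating the cadavers. That is slight evidence of unknown cause, and only grounds for suspicion in your newt.

So film your colony walking, ideally with biplanar X-rays, and overlay the cadaver data to check. Then try the poses actually used, through the entire stride, on the fossil. Exclude reconstructions requiring interpenetration, disarticulation or angles far beyond plausible variation, but retain those whose only fault is an excess comparable to the differences among your cadavers.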